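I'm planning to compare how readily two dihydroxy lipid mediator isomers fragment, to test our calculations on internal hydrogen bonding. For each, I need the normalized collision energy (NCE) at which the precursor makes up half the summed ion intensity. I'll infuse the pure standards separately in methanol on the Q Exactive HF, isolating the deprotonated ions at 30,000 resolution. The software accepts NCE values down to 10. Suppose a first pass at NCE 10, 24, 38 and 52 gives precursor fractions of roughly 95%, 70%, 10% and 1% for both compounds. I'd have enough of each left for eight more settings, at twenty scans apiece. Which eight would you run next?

The first pass puts both compounds at about 70% precursor at NCE 24 and 10% at 38, so both crossings are already bracketed. Straight interpolation gives about 28.7. Survival curves are usually sigmoidal, and interpolating the log odds gives about 27.9. Near there, I expect the fraction to fall by roughly five percentage points per NCE unit.

The software floor of 10 is irrelevant, since the precursor is almost intact there. Further points in either tail would say little about the midpoint. Because the isomers look alike so far, any difference is probably small, which favours closely spaced settings shared by both.

The conversion from NCE to actual energy depends on mass and charge, but these are identical for the two precursors. Loss of small fragments or unequal transmission could shift the apparent fractions, which limits their interpretation as bond energetics but does not change where to sample the quantity as defined. Resolution of 30,000 is ample for separating precursor from fragments of pure standards. Spray fluctuations should largely cancel in a ratio taken within each scan, and twenty scans will reduce the remaining noise.

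Those consecutive scans will not reveal slow drift, however, so one setting is worth spending on a repeat. Seven consecutive integers centred on 28 should still cover approximately 65% to 35% survival, leaving room for the interpolation to be off by a couple of units.

I would run NCE 28, 25, 31, 27, 29, 26, 30 and finally 28 again, in that order for each isomer, with the acquisition settings unchanged. I would fit the log odds of the precursor fraction against NCE over those points and read off where it equals zero. The repeated 28 is the check, and an isomer difference no larger than the shift it implies should count as unresolved. I am quite confident that this window contains both crossings, but much less sure that they will differ measurably.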